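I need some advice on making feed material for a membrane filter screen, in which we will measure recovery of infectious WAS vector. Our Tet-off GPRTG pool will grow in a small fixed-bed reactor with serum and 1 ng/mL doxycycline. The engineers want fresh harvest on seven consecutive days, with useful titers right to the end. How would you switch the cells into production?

Start perfusing doxycycline-free medium at about 0.16 mL/cm² per day, without emptying the reactor first. Replacing the whole volume acts as a wash, which tends to lift the early harvests but leave less for the week overall. Gradual dilution can keep output going longer, as your last filters require. That pattern has had only a little testing, so follow your own titers daily. A full exchange would suit a screen ending after about three harvests. For seven days of feed, accept the slower start and use perfusion alone.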